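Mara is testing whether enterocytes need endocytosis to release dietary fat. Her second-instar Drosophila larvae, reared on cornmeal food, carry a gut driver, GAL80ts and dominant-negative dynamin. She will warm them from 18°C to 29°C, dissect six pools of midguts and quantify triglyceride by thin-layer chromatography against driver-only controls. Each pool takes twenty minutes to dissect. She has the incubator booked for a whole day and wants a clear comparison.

Each band reflects a balance of uptake and synthesis against export and consumption. Dynamin inhibition appears to stop export quickly, and may later impair uptake, although this remains unproven.

**1. Should Mara induce for the whole day?**

No, she should aim for about 6 hours. Droplets accumulate over 3 to 6 hours but are greatly diminished by 24. Late bands could match or fall below controls, wrongly suggesting that endocytosis is dispensable.

**2. How can she check that timing?**

She should examine Nile red staining in both genotypes at 0, 3, 6, 9, 12 and 24 hours, and pick the first time resembling lipophorin knockdown. This matters because the window is known only qualitatively and may depend on diet.

**3. How should she collect the pools?**

She should move nearly staged larvae onto prewarmed food twenty minutes apart, so that every pool is induced equally long. She should stain siblings to verify retention and express triglyceride relative to polar lipid. Poor loading should send her to earlier times before longer ones.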